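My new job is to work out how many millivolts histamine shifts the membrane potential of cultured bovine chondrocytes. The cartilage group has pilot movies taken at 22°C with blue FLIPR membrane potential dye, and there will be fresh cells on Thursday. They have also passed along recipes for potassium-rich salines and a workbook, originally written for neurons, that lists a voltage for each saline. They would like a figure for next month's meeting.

The workbook was written for neurons, so its voltages may not describe chondrocytes at all. If it uses the Goldman-Hodgkin-Katz equation with more Na⁺ or Cl⁻ permeability than these cells have, its voltages will sit too close together. I could report half the real response from a beautiful curve.

A Nernst calibration needs no borrowed ratios and can get to within about 10% of a clamp measurement. However, K⁺ has to be in charge of the potential, which isn't guaranteed even for HEK cells. Chondrocytes have chloride conductances, so I need to be careful.

On Thursday I'll take a baseline, F0, in 4 mM K⁺, subtracting background throughout. Then I'll exchange Na⁺ for K⁺ to reach 14, 28, 56 and 115 mM, with identical dye and quencher in every solution. The dye is slow, so each step gets about 30 seconds before I read F.

Next I'll plot ln(F/F0) against ln(K/4 mM), separately for each preparation. Only points above 10 mM belong in the fit, and I won't force it through zero, because cells stray from Nernst near rest. If it is straight, I'll take the slope as −z, where z is the dye's apparent charge.

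Everything then hangs on how z compares with −0.7. A magnitude around 0.6–0.7 lets me proceed. One of 1 or higher warns that my millivolts will be too small. One far under 0.6 could mean the salines depolarise these cells less than predicted, making my answers double the truth or more. In that case, there will be no figure until someone checks the calibration with an electrode.

With an acceptable slope, histamine's effect is ΔV = (25.4 mV/|z|) × ln(1 + ΔF/F0). That gives a shift, with no absolute resting potential. The expected charge has little direct validation and comes from other cells, so I'll ask about simultaneous perforated-patch clamp and imaging.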